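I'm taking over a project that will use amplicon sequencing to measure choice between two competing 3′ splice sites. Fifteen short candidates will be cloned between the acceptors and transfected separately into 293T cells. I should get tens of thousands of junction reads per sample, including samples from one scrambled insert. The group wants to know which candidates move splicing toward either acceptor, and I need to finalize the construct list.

All those baseline reads will come from one scrambled sequence. Depth reduces counting error but leaves that insert's own effect untouched. In 293T 3′ reporters, even controls without known motifs deviate in either direction, so I could miscall candidates both ways.

I'll add seven unrelated, length-matched controls, screened against exonic enhancers, silencers and conserved intronic motifs. From triplicate transfections, I'll calculate distal reads / (distal + proximal reads). That shows disagreement among controls, without any demonstrated gain in accuracy. I'll judge candidates against the panel's average and spread, then check apparent suppressors against its most suppressive member.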